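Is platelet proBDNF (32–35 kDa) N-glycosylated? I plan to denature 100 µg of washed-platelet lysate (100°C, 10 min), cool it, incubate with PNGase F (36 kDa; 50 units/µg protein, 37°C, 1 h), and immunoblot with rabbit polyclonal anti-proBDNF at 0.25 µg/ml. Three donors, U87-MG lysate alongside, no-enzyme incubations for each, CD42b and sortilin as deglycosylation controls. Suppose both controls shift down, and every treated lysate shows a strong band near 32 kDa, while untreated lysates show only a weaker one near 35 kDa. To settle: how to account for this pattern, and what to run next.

A fall from 35 to 32 kDa would fit the loss of one N-glycan, and the CD42b and sortilin shifts show that the digestion worked. However, deglycosylation creates no new protein, so the gain in intensity needs its own explanation.

Removing a glycan could expose an epitope or collapse a diffuse band into a sharp one. Either is possible, but a large gain would require most of the original signal to have been hidden, which is less likely for a polyclonal antibody recognising denatured protein.

The treated lanes also contain something absent from every untreated lane, namely PNGase F, which could easily run at an apparent 32–36 kDa. Each reaction receives 5,000 units, roughly a few micrograms for typical preparations, whereas proBDNF is probably present at nanogram levels or below. With an excess of roughly a thousandfold or more, even feeble antibody binding to the enzyme could outshine the real target. This would give a strong band in all three donors and U87-MG alike. Neither the no-enzyme incubations nor the control proteins, which are detected with other antibodies, test for it. Even disappearance of the 35 kDa band would be inconclusive, since so much nearby protein could displace or mask it.

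The strong 32 kDa band is therefore most likely PNGase F detected by the antibody, and proBDNF glycosylation remains unresolved. The next blot should include the same amount of enzyme in buffer without lysate, beside treated and untreated samples, with a total-protein stain and a secondary-only duplicate. A matching band in the enzyme-only lane would confirm the artefact. The digestion should then be repeated with tagged PNGase F that is removed before loading, or with an independent antibody shown not to bind the enzyme. Conversion of the 35 kDa band to 32 kDa, with a blank enzyme-only lane, would support N-glycosylation.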